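When a stored sample does nothing, was it inactive from the start?

Some virophages, little viruses that rely on a giant virus infecting a marine microbe, reportedly lose infectivity when their free particles are frozen. The mechanism is unknown. Researchers instead freeze host cells carrying the virophage in their genomes, and recover it later by adding the giant virus.

More generally, preserving material does not guarantee preserving its function.

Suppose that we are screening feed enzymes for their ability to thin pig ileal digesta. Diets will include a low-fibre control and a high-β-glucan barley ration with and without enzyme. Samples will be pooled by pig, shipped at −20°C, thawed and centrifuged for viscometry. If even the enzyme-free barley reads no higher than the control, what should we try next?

Such a verdict would rest wholly on material that had been frozen, which can disable a function while sparing the bulk. Thickening is to our digesta what infectivity is to the virophage stock. Freezing can mask nearly all of β-glucan's contribution, probably by aggregating it, leaving a good enzyme with no visible benefit. Feeding more barley could simply waste another trial.

Whereas the virophage must be stored in another form, our existing samples may still serve, because heating can recover thickening capacity.

1. Thaw and mix the digesta, then centrifuge at 12,000 × g for 10 minutes.
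2. Keep half of each supernatant unheated. Seal the rest, heat at 80°C for 10 minutes, mix and cool.
3. Include every control, since these also become more viscous.
4. Measure both halves at one temperature and shear rate, and compare heated with heated.
5. Confirm promising enzymes on fresh, unheated digesta before claiming an effect in the animal.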